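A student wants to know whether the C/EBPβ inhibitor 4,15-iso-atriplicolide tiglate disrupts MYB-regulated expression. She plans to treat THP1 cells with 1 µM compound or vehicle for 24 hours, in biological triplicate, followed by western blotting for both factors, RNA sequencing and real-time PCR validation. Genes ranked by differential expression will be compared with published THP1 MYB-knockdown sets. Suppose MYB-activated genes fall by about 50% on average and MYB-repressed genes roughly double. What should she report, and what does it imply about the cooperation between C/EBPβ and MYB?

The main thing to weigh is timing. MYB protein turns over in roughly an hour and many transcripts within several hours, so direct effects should appear by about 4 to 8 hours. Full THP1 differentiation takes roughly two to three days, but its early transcriptional changes can be under way at 24 hours. Some of her signal will therefore probably be secondary. However, MYB maintains the immature state, so differentiation is an expected consequence of disrupting it, and knockdown sets collected after a day or more contain those consequences too. This limits claims about individual direct targets without invalidating the comparison.

I also considered whether the compound runs out, since this lactone reacts with thiols. At 1 µM she supplies 1 nmol per mL, against roughly 1 to 3 nmol of glutathione in half a million cells, which they continually replenish. Some compound could be consumed, but that would weaken the response, and the supposed twofold changes show that exposure was sufficient. General toxicity could lower transcripts, but would not readily produce opposite shifts matching both MYB sets.

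She should report that the compound disrupts the MYB-regulated programme in THP1 cells, resembling MYB knockdown, with activated genes down about one log2 unit and repressed genes up about one. She should give the enrichment scores, PCR validation and blots alongside this. Stable MYB protein would point towards reduced MYB activity, whereas a fall would mean that loss of MYB could contribute.

The result supports the model that C/EBPβ cooperates with MYB to keep these cells undifferentiated. It does not by itself demonstrate joint action at the same enhancers, or that every effect passes through C/EBPβ. Those stronger claims would need a 4 to 6 hour sample, occupancy measurements and rescue by C/EBPβ expression.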